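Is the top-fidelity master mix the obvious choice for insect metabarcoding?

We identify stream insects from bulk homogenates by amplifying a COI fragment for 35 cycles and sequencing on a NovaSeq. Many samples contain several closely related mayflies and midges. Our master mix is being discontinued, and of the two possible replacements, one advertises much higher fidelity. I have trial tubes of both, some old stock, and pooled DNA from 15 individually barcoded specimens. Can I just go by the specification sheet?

No, because the sheet only describes base misincorporation. Your related templates also allow a partly extended strand from one species to prime on another, producing a chimera. Enzymes of similar fidelity can differ severalfold in this, and the more accurate enzyme can be the worse one. Denoisers clear most wrong bases, but chimera detection is much less complete, so prevention matters more.

Run your specimen pool and a few real extracts with all three mixes, at 35 cycles and at lower numbers such as 25 and 30. From the 15 barcodes, construct every possible two-parent chimera. Call a pool read chimeric when it has at least three fewer mismatches to one of these than to its best genuine barcode. Divide that count by total reads and multiply by 100. Assess base errors on the rest, before and after denoising, and see how many of the chimeric reads your pipeline recognises.

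Buy the mix that combines few chimeras with low denoised error and enough product, and cycle as little as you can. Brand rankings from 16S rest on limited evidence and may not hold for COI.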